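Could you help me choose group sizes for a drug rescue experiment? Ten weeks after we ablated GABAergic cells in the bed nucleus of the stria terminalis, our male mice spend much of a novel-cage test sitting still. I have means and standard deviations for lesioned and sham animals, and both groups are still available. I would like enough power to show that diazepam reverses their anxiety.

Establish what the stillness is before calculating power. These lesions can cause epilepsy, and cage transfer appears to provoke seizures. Diazepam is also an anticonvulsant, so it could restore movement without relieving anxiety.

First, put both existing groups on synchronized video-EEG for several days, continuing through transfer and testing. Next, identify immobility during seizures or postictal suppression, and estimate the effect and variance with and without it. Size the experiment on the seizure-free periods, keeping EEG throughout. If the mice prove epileptic, even those periods are suspect, so consider acute reversible inhibition, also with EEG.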